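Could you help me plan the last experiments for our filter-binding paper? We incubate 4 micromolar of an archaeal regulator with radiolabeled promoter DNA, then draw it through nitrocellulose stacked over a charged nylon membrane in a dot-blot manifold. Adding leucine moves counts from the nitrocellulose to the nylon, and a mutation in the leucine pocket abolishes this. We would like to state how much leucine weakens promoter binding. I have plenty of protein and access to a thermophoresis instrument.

Split each reaction and centrifuge one half before filtering, so you can separate soluble complex from precipitate. Nitrocellulose catches both. If leucine prevents nonspecific clumping, counts will move to the nylon even with affinity unchanged, and your pocket mutation would abolish that too.

1. Count both membranes and the pellet, dividing by a DNA-only input and recording any shortfall. If leucine reduces retained counts in the spun half enough to explain the nylon's gain, release is plausible. If those counts hold while the pellet or shortfall shrinks, suspect solubilization.

2. Repeat with the mutant and with unrelated DNA of similar length. Pelleting of both DNAs points to nonspecific aggregation.

3. Should much material sediment, reduce the protein or adjust salt or detergent, because your nominal concentrations no longer apply.

4. Using fluorescent promoter, run replicate thermophoresis titrations on cleared samples with no leucine, saturating leucine and an analogue that does not bind.

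Report Kd(leucine)/Kd(no leucine), calling it weakening only if it stands clear of both experimental uncertainty and the analogue's ratio. A ratio near one still leaves room for regulation through other sites or partners.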